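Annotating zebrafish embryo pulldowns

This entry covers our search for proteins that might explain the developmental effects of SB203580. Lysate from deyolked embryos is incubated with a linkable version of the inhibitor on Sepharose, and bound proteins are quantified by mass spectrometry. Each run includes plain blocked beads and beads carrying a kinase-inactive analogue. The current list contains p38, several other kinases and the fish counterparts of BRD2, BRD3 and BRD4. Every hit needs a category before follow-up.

The customary approach subtracts everything on the inactive analogue and assigns the remaining non-kinases to kinase complexes. Both moves can lose real targets, because kinase inhibitors and their inactive analogues can occupy bromodomain pockets.

1. Measure enrichment against the plain beads. Losing kinase activity need not abolish bromodomain binding.
2. Read the BRD family together. BRD2 and BRD3 lack BRD4's motif for recruiting CDK9-cyclin T, so their enrichment favors bromodomain binding even if CDK9 turns up.
3. Record jointly enriched members as putative direct binders, with indirect capture not excluded. Linkable SB203580, VI16743 and other dissimilar ligands enrich all three, and no recognizable acetyl-lysine mimic is required. The support for these ligands is only enrichment, so test the assignment in fish lysate.
4. Titrate free ligand, a BET bromodomain inhibitor and MgATP in separate tubes. Free ligand removes targets and partners alike, so it shows only specificity.
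5. Compare the curves. Loss with the BET inhibitor, plus retention while MgATP displaces the suspected kinase, supports direct binding. Leaving in step with that kinase supports indirect capture.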